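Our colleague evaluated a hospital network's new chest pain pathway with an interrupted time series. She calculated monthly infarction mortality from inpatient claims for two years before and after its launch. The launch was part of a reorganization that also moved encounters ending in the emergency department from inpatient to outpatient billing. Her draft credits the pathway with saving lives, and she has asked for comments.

The two periods count different patients. Someone who died in the resuscitation room used to generate an inpatient claim and now generates an outpatient one. Because roughly a quarter of hospital infarction deaths occur on the arrival day, this could lower recorded mortality without saving anyone.

She should retrieve the outpatient claims and count deaths without admission that have infarction as the first-listed diagnosis. For each month, she should add that count to both inpatient deaths and inpatient cases, leaving out emergency patients transferred or sent home. If those claims are unavailable, she should remove all stays beginning and ending on the same date, including survivors, throughout both periods. That alternative cannot reveal any benefit on the arrival day.

She should then standardize by age and sex, keep transfer handling unchanged, and present the refitted series beside the original. Support for these corrections comes from comparing countries, so she should check them here. The share of deaths on day zero should drop at the billing change and recover once emergency deaths are restored.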